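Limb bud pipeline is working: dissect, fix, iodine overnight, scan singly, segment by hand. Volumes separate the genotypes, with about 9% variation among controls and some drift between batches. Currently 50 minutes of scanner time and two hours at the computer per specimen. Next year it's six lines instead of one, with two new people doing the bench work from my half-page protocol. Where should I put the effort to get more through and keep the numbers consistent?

Tighten the protocol first, because batch drift will probably grow with two new people, then automate segmentation.

- Specify somite range, dissection boundaries with photographs, solution recipes, volumes, temperatures and exact times. Use buffered iodine to limit shrinkage, and replace "overnight" with fixed hours.
- Have both newcomers process practice buds, with you doing the opposite limb of each embryo for comparison. Include littermate controls in every batch, and model batch in the analysis.
- Train nnU-Net on your existing segmentations, validating on held-out batches and each new line. Review outputs blind to genotype. Biomedisa's interpolation between sparse slices helps if training data are scarce.
- Scan four to six buds together in an asymmetric holder, provided resolution holds.

Before switching, scan and segment about ten buds both ways to confirm the volumes agree.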